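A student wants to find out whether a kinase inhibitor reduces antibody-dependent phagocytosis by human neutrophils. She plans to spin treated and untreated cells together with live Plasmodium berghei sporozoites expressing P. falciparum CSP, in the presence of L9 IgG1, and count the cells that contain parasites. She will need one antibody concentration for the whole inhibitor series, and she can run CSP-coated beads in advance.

The usual approach is to pick a mid-curve dose on beads and reuse it, but that dose need not be mid-curve on parasites. Bead uptake has mostly vanished below 100 ng/mL, while L9 drives robust sporozoite uptake at 5 ng/mL.

Question 1. How could the bead dose mislead her?

It might saturate the parasite response and mask partial inhibition. Beads are suited to ranking antibodies, but their active range does not tell her how much antibody parasites require.

Question 2. What should she run first?

She should test untreated neutrophils at 5 ng/mL alongside matched N297G antibody, which coats sporozoites without triggering uptake. A clear excess over that control shows that the assay works. Her spins and no-wash procedure should stay the same throughout, since handling is one possible source of the gap.

Question 3. Is 5 ng/mL then her final dose?

Not necessarily, because a robust response doesn't locate the midpoint. She should try 125 down to 0.04 ng/mL, keep a 1 µg/mL reference, and test the inhibitor at a dose on the rising part of that curve.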